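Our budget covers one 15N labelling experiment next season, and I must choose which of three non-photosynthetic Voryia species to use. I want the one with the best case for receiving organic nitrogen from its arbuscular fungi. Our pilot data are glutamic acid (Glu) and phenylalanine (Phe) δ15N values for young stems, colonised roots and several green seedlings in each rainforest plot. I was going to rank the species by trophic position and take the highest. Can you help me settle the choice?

First replace that ranking with two separate comparisons per plot: stem Glu minus mean seedling Glu, and stem Phe minus mean seedling Phe. Shortlist species in which both are positive well beyond the spread among seedlings. With arbuscular partners, a little under 10‰ for each is a loose guide, not a cutoff.

Then subtract root values from stem values, treating colonised roots as approximate fungal material. Keep the species whose Phe gains more than their Glu.

Trophic position could discard your best candidate because it depends on Glu − Phe and treats Phe as a fixed baseline. Here the fungus lifts Glu, and the plant then lifts Phe, by perhaps 10–20‰, while adding little to Glu. Even a plant wholly fed by fungi can therefore score as a producer.

Among the species that pass, favour consistency across plots, agreement with bulk isotopes and ease of labelling. The largest enrichment need not mean the greatest dependence. Direct comparisons with fungi are scarce, so regard the shortlist as provisional until your tracer tests the transfer.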